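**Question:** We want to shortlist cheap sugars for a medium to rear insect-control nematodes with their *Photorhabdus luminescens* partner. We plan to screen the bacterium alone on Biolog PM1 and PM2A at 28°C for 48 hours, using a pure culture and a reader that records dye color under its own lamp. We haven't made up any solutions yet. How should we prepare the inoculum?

**Best answer:** The bacterium's glow may seem a concern, but it is far too faint to matter when color is read under a lamp.

Give more thought to the liquid that accompanies the cells into every test. Any screen compares its candidates against a common base, and when that base suppresses the organism or omits a nutrient it needs, good candidates fail along with bad ones.

You would naturally reach for Biolog's IF-0a. However, it is reported to inhibit growth and respiration in *Photorhabdus*, by an unknown mechanism, and your strain may also be unable to use inorganic nitrogen. You could end up discarding a perfectly good cheap sugar.

Suspend the cells in ammonium-free modified M9 salts at pH 6.8 instead, with 1× Dye Mix A and 0.05% Casamino Acids for nitrogen. Adjust to 85% transmittance, then add 0.12 mL to enough of the same mix to make 12 mL per plate. Amino acids also supply carbon, so titrate them with and without mannose, and keep the lowest level that colors strongly with the sugar and little without it.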